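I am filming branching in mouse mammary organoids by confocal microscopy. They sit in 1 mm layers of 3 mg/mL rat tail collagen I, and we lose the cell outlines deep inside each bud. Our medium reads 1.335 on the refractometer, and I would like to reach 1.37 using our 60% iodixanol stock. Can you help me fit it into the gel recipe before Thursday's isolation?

Let the collagen set without iodixanol, and soak it in afterward. Your target requires (1.37 − 1.335)/0.0016, or about 22% w/v, yet even 3% can stop collagen from assembling into a gel. The inhibition lifts when iodixanol is removed, but by then your organoids would have sunk through the liquid.

Neutralize the collagen on ice at 1x salt, add organoids suspended in ordinary medium, and cast. Incubate at 37°C for 30–60 minutes, until the layer is cloudy and holds when tilted. Cover it with isotonic medium containing 22% iodixanol. Replace this two or three times, because water in the gel dilutes it, and allow about an hour for equilibration. Keep iodixanol in the bath while filming.

The evidence is limited to bovine collagen, and the soaking route is an inference. Before Thursday, make three cell-free gels from your rat tail stock: untreated, soaked after setting, and premixed. Tilt them to compare. If the soaked gel lasts as long as your movie will, go on to check organoid viability and outgrowth.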